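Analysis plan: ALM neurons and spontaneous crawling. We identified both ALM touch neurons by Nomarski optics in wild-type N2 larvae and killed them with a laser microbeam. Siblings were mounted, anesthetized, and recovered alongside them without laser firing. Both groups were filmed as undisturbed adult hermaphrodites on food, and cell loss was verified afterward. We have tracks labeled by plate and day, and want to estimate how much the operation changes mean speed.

We will subtract mock-operated speed from operated speed and report a confidence interval accounting for plate and day.

Sibling comparisons can mislead when both groups carry an ablation transgene such as miniSOG, which may slow crawling before illumination and conceal the effect of cell loss. Evidence for this varies among laboratories, so anyone using such a strain should check dark carriers against noncarriers. Our animals are wild type, with no construct that could impair both groups. The mock-operated siblings are therefore the right baseline, and the analysis needs no additional group.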